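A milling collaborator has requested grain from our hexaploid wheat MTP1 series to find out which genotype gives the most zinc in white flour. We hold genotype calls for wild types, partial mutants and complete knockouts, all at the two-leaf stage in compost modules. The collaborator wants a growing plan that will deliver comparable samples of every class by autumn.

1. Wash every trace of compost from the knockouts' roots now, and replant in half sand, half perlite, with feed containing 0.005 µM ZnSO₄. Otherwise expect nothing to mill. Normal compost zinc poisons their male and female organs, and soil with half as much still prevents selfed grain.
2. Move some plants of every other genotype with them, because flour comparisons require a shared zinc supply.
3. Apply the feed, complete in other nutrients and buffered with 2.5 mM MES at pH 5.8, three times weekly until ripening, since the medium provides little nutrition.
4. Test pollen with iodine just before anthesis, because support for this rescue is limited to one background. Black pollen indicates normal starch filling. If it stays pale, measure anther zinc before altering the feed.
5. Grow additional partial mutants and wild types in compost with and without added zinc, since some partial mutants enrich their grain only when supplemented.
6. Label samples by growing regime. Rescued grain will be low in zinc and cannot fairly be ranked against compost-grown grain.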